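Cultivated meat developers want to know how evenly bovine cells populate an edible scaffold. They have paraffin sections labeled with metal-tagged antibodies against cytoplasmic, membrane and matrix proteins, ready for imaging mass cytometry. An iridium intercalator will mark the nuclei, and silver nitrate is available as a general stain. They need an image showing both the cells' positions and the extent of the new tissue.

Most people would add silver after iridium, since their masses are distinct. However, even 10 µM silver nitrate can produce flakes containing both metals, and the laser samples those too. Measured iridium then equals nuclear iridium plus flake iridium. Deleting the silver image changes neither term, so false nuclei can remain. Silver must therefore stay off these sections. Obtain the outline by rescaling each well-stained structural antibody channel between its 0.5th and 99.5th percentiles, clipping to between zero and one, and averaging. Segment with that composite and iridium.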